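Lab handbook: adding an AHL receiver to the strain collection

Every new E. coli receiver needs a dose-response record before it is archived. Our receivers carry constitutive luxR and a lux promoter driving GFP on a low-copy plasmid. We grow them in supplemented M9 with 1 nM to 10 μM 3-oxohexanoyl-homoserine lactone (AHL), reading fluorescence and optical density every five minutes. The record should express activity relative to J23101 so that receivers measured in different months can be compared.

The reference used for normalization must never have both LuxR and AHL. Together they can repress J23101, so dosing it like the receiver can exaggerate activity severalfold at high doses and distort the curve at lower ones.

1. Build the J23101 reference with the receiver's backbone, reporter, ribosome binding site and promoter–reporter junction, because each can affect output.
2. Preferably include the same LuxR cassette in the same position. Its burden can lower expression, by around half on a medium-copy plasmid, without slowing growth.
3. Give the reference solvent without AHL. This step matters most, because losing a fraction r of its activity multiplies your answer by 1/(1 − r). If AHL cannot be excluded, leave LuxR out of the reference and measure the cassette's burden separately.
4. Subtract backgrounds from fluorescence F and optical density OD, then average S = (dF/dt)/OD over exponential growth. This estimates synthesis per unit of biomass.
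5. Calculate Relative Promoter Units as S(receiver at each dose)/S(reference without activated LuxR). Keep one denominator throughout, so that the curve reflects only the receiver.
6. Run diagnostic wells of J23101 with and without LuxR, each with and without your working AHL dose. In the LuxR strain, calculate r = 1 − S(with AHL)/S(without AHL). The wells with both components reveal repression and must never supply the denominator.
7. Treat a PlacIQ reporter the same way to identify the cause. A J23101 drop that needs both components while PlacIQ holds steady indicates specific repression. If both fall, suspect a global effect. Normal growth cannot replace this check.
8. Check any J23101, J23102 or J23104 elsewhere in the circuit, including upstream of luxR, because all three can be susceptible.
9. Record the reference's LuxR and AHL status and your measured r. Do not borrow correction factors, because the evidence covers few conditions and the mechanism is unknown.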